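DNA replication researchers might reasonably assume that reversed forks recovered with a nuclease inhibitor, mirin, would otherwise have been digested. However, mirin also affects a rival restart pathway, possibly causing extra forks to reverse, so digestion can be overestimated.

Similarly, an inhibitor of amyloid cluster production on fibrils also neutralises clusters made elsewhere, exaggerating the fibrils' output. Both reagents have a second action that passes for the advertised one.

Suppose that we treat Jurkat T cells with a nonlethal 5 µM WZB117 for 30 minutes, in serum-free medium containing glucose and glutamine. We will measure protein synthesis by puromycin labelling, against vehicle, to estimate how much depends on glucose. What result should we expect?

This design also reads one pathway from one reagent. Glucose import corresponds to fork digestion or the fibril route, and respiration to the overlooked alternative. Labelling may fall, but any share due to impaired respiration would masquerade as glucose dependence.

In activated primary human CD4+ cells, WZB117 can diminish respiration from 1 µM, probably off-target, while full glycolytic inhibition requires about 100 µM. Low doses therefore aren't necessarily selective. Evidence across labs is mixed, and Jurkat cells may differ, so test them:

1. Apply 1–100 µM without glucose, and follow oxygen consumption for 25 minutes.
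2. Add 1 g/L glucose and measure acidification.
3. Seek strong glycolytic inhibition with unchanged respiration and viability.
4. If no dose achieves this, which is quite possible, withdraw and restore glucose instead.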